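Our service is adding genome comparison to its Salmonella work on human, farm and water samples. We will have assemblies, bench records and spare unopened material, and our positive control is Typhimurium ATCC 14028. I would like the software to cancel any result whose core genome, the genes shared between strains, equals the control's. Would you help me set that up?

Make it flag those results for review. Cancelling risks erasing real findings, because in the ATCC 14028 lineage, human, livestock and environmental isolates with no known laboratory tie often match stocks exactly.

For each flag, check concurrent handling and exposures, and inspect acquired genes, though these usually give no clue. Send the spare material to a laboratory that doesn't hold the strain. Accept sequence-confirmed regrowth as real. If nothing grows and the control was handled alongside, audit for contamination. Otherwise report an unresolved source, and keep symptomatic patients as provisional cases.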